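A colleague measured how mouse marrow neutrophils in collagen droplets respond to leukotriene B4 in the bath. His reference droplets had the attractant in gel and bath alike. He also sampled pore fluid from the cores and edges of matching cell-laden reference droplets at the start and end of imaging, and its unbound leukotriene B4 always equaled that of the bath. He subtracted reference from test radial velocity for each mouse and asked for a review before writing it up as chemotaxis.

The calculation is sound. The thing to ask about a reference like this is whether the cells really experienced an even concentration. Pipetting the same dose into two compartments does not settle that, since the matrix might take up attractant or the cells might consume it. If the interior becomes depleted, reference cells can follow a faint gradient toward the bath, and their movement gets wrongly deducted as background.

His pore fluid samples answer the question. Unbound attractant was the same in core, edge and bath at both ends of the recording, with cells in the gel. The reference was therefore what he intended it to be, and he has no reason to replace it.

He should keep the per-mouse difference, v(test) − v(reference), where v is the average change in distance from the droplet center divided by the frame interval. The write-up should give the mean and confidence interval across mice, state the common interval and analysis window, and include the reference velocities and fluid measurements so that readers can see why subtraction is justified.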